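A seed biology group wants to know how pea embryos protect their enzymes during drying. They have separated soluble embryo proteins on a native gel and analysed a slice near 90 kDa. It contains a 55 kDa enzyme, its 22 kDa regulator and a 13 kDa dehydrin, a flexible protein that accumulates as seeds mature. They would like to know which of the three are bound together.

Start with what a slice collects. Its contents are the sum of every species that stops there, so shared position need not mean binding.

Next, position depends on shape and charge as well as mass. A disordered dehydrin could carry the true three-protein complex well above 90 kDa. It might also self-associate, placing one oligomer in the slice. Thus 55 + 22 + 13 = 90 cannot settle the question.

Since disorder has no general correction factor, each candidate's position must be measured. Run each purified protein alone at several dilutions. A native ladder that becomes one band in SDS suggests self-oligomers. Then reconstitute the pairs and the trio, verify their composition, run them beside the extract, and blot entire lanes for all three proteins.

It follows that a candidate running elsewhere is unlikely, while one that matches still needs co-immunoprecipitation. A membrane candidate would first need matched detergent and lipid, or spiking into extract, since both affect position.

Laboratories have had mixed results with these effects, so test them on your own gels.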